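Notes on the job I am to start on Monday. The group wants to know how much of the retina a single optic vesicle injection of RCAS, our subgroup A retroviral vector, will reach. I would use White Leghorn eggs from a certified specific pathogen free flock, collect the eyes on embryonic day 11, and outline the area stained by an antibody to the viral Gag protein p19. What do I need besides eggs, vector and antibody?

A stained patch arises wherever there is Gag, whether or not my vector put it there. In some certified White Leghorn flocks, uninjected embryonic retina stains for both p19 and p27, so my outlines could exaggerate coverage. Flockmates can differ, which makes one blank control inadequate. I need about eight uninjected day 11 embryos first, with every fifth retinal section stained beside infected and secondary-only controls. If none stains and the controls work, I will measure recurring patterns. If any does, I will change to a flock that passes, or validate anti-RSV A antiserum as my marker.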